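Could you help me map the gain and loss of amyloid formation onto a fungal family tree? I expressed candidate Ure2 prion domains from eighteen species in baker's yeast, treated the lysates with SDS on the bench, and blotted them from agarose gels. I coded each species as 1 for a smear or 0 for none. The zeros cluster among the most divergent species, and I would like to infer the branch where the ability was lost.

Retest those zeros before reconstructing any ancestors. Very resistant amyloid can fail to enter agarose until it has been boiled, so your apparent loss could be a lineage with tougher aggregates. The precedent is a single Sup35 ortholog, and only testing will tell whether it extends to your domains.

1. Prepare gently cleared lysates for all eighteen, in sample buffer with final concentrations of 1% SDS and 50 mM DTT.
2. Boil half of each for about 7 minutes while the rest stays on the bench. Run the pairs together and transfer the wells too. Include a soluble protein and a familiar prion, and confirm that boiling dissolves the latter.
3. Assign 1 if either lane has a polymer smear, including smears that survive heating or first appear afterward. Demanding collapse to monomer would create false losses.
4. Assign 0 only when both lanes contain monomer alone. If nothing migrates, code the species as missing while you check expression, clearing and transfer.
5. Support the positives with thioflavin T staining and hexanediol resistance in cells.

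Then map the revised states. Treat remaining losses as provisional, since some domains need a pre-existing prion in the host to nucleate.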